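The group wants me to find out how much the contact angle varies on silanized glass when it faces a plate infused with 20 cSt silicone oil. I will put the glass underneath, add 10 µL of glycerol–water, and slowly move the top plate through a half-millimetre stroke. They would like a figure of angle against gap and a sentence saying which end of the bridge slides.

A rushed answer would say that oil lubricates the glass, so both ends slide and the angle hardly varies. That gets the glass wrong. Oil does arrive there, but the angle range becomes wider than between oil-free plates, so copying the dry limits would undershoot too. The glass edge stays nearly fixed, and the infused end does most of the moving at an almost constant angle.

I therefore need four traces from the oil-containing bridge: glass angle, glass contact radius, infused-side angle and infused-side contact radius. I will fit each end separately in every frame and plot against gap, marking the direction of travel. The glass angle changes steadily without plateaus, so I must not call its extremes advancing and receding angles.

An oil ridge could be pinning the edge, or a cloak could be lowering the surface tension so that existing pinning spans more angles, or both. My traces will not settle that. I will report the glass's measured span for this stroke and use the radii to show which end slides.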